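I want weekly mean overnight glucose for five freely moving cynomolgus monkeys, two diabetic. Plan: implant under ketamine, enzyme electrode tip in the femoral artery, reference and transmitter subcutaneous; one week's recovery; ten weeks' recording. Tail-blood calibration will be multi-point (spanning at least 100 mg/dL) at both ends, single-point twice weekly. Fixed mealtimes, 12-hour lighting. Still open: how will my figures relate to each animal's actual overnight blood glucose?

Your signal starts as glucose in femoral arterial plasma, which crosses the electrode's membrane and is oxidised to produce a current. The electrode consumes a negligible amount, flowing blood replenishes it, and there is no interstitial compartment to add lag or be compressed by a sleeping monkey. Ketamine's effects and most of the surgical stress should have passed before recording begins.

The glucose used for calibration travels further, and tail tissue removes some before you sample it. Between meals, that loss is roughly a few mg/dL, and less in freely flowing capillary blood. It can widen after feeding or during a rapid stress rise, so take time-matched samples when the trace is steady. Handling that raises glucose at both sites does not itself bias the calibration.

Once blood is drawn, its cells keep consuming glucose, at roughly 5–7% per hour at room temperature. Reading it immediately makes that loss trivial. Use a method suited to macaque blood and your diabetic range, and note whether it reports plasma-equivalent values, because the sensor inherits that scale.

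At the electrode, fibrin can hold some glucose back and the enzyme gradually loses activity. To distort a weekly mean materially, sensitivity would have to shift substantially within the three or four days between checks. Ordinary gradual drift should be largely corrected by your schedule, and the closing multi-point calibration will check slope and offset. A failing sensor should show itself through large corrections or flattened meal responses, and those stretches should be excluded.

Your figures should therefore track each animal's actual overnight mean closely, in both the diabetic and healthy monkeys. As a rough estimate, expect agreement within about 10%, limited mainly by the reference method, with no large bias peculiar to night-time. Go ahead as planned, averaging over the same lights-off window each night.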